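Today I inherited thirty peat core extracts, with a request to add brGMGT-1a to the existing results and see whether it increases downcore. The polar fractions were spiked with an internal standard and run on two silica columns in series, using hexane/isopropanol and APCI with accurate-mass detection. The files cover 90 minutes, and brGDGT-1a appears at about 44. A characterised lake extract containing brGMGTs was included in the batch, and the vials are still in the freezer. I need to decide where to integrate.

My first thought is to look well after brGDGT-1a. Is there any reason to distrust that? I remember that this lipid causes trouble when people move to reversed phase. On C18 with methanol/isopropanol, they expect it early, like the bridged isoprenoids, whereas the best place to start is within a minute after brGDGT-1a.

These runs used silica and hexane, however. That is normal phase, so the C18 behaviour has no bearing on them. The usual delay of about 20 minutes applies, and I will proceed in the ordinary way.

1. I will locate brGDGT-1a at m/z 1022.010 in each file to check for drift.
2. I will open m/z 1019.994 in the lake extract and look broadly around 64 minutes. Its known brGMGT peaks will set my actual integration limits, since the delay depends on the gradient.
3. I will apply those limits to the peat and inspect every trace, as its isomer proportions may differ from the lake material.
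4. I will keep the peaks much nearer brGDGT-1a out of the total. In this separation, that is where I expect brGDGT-1b, which has the same formula.
5. If an assignment is doubtful, I will take out the vial and acquire MS/MS. Easy loss of a complete alkyl chain would indicate an unbridged compound, while a bridge would suppress it.
6. I will integrate the accepted late peaks with consistent baselines, record them individually and as a sum, and normalise to the internal standard and dry peat mass.

That gives me relative abundances to plot against depth. I have no response factors, so I will not present them as true ratios to other lipids. The existing runs and the reference extract should be enough, and I can start with the late window this afternoon.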